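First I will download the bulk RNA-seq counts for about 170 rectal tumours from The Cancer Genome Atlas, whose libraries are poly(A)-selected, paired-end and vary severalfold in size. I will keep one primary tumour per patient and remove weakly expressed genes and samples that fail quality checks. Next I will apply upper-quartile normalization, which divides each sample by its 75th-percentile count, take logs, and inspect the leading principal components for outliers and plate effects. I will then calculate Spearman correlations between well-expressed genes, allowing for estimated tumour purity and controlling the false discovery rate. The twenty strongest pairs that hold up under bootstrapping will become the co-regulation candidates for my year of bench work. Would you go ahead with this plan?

Does dividing by the upper quartile really remove library size? It does if every gene scales in proportion. Any gene that scales less than proportionally, perhaps because depth tracks library preparation, is overcorrected, and two such genes then move together. With severalfold variation in size, that could matter, though counting noise itself should be small for well-expressed genes. Could purity explain the pairs? It is already allowed for, so it worries me less.

What about the RNA itself? It keeps breaking down between surgery and extraction, by different amounts in different tumours. Poly(A) selection captures only the piece still attached to the tail. A long transcript is more likely to be broken and loses more of its readable length, so in a degraded sample long transcripts fall together relative to short ones. One scaling factor per sample cannot undo a loss that differs by gene, and passing quality checks does not make samples equally intact.

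Would that be large enough? If two unrelated genes each owe half their variance to the same technical factor, they correlate at about 0.5. With 170 tumours, chance correlations have a standard deviation near 0.08, so the pair easily passes false discovery control. Bootstrapping preserves it because every resample carries the same bias. Inspecting principal components might miss a smooth gradient that produces neither outliers nor plate clusters, and selecting the strongest pairs could favour those where bias adds to biology.

I would not commit a year to the list as planned. I am fairly sure some correlations will be inflated, though unsure how many would reach the top twenty. I would recompute them adjusting for a measure of degradation, such as 3′ coverage bias or RNA integrity, together with log library size and plate. Then I would take to the bench only pairs that also hold in an independent cohort prepared without poly(A) selection.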